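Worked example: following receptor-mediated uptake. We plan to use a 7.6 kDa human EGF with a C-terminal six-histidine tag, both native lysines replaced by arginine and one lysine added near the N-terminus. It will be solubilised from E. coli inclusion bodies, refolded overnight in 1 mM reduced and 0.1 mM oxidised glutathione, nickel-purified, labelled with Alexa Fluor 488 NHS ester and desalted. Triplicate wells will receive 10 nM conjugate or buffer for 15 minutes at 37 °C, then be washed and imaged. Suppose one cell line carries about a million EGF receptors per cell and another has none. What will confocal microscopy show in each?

The first thing to notice is where the modifications sit, since a tag, two substitutions and a dye could conceivably weaken binding. EGF grips its receptor through its disulfide-stabilised fold, using residues such as Tyr13, Ile23, Arg41 and Leu47. These are all retained. The native lysines, at positions 28 and 48, are not essential contacts, and arginine preserves their charge. The histidine tag follows the flexible C-terminal tail, while the dye goes onto the added lysine or the nearby terminal amine, away from the main binding surfaces.

How much affinity would have to be lost to change the picture? Native EGF binds with a dissociation constant of roughly 1 to 2 nM or tighter, so 10 nM would occupy most receptors at equilibrium. Even a tenfold loss would leave roughly a third to a half occupied. With a million receptors, that means hundreds of thousands of fluorophores per cell, which is easy to image even if binding has not quite equilibrated. These mild changes are very unlikely to alter the outcome.

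The receptor-rich cells will therefore show bright green puncta. Bound EGF triggers receptor dimerisation and endocytosis within minutes, so at 15 minutes much of the internalised conjugate will be in early endosomes scattered through the cytoplasm, with some beginning to move towards the nucleus. A fluorescent rim will probably remain at the plasma membrane, because so many occupied receptors saturate the rapid uptake pathway. Nuclei will be dark, and it is too early for much lysosomal degradation.

The receptor-negative cells will look essentially like the buffer controls. Fluid-phase uptake at 10 nM over 15 minutes is tiny, and the charged, hydrophilic Alexa Fluor 488 washes away well. Across the triplicates, bright endosomal and surface staining will appear only where both receptor and conjugate are present.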